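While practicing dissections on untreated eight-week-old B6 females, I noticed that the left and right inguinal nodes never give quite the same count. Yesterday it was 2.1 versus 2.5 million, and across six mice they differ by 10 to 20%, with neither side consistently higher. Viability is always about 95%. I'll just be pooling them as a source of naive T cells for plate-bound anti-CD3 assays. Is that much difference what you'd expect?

Yes, 10 to 20% is entirely ordinary. Paired nodes differ a little in size and recovery, and counting 100 cells on a hemocytometer carries about 10% sampling error by itself. Your yields and viability are fine, so pool them and count once after naive enrichment. If you need more cells, add the axillary and brachial nodes or the spleen.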